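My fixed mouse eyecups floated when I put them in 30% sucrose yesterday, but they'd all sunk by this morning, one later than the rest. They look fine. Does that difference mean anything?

No, that's normal. Eyecups float until the sucrose has soaked in, and small differences in size, leftover vitreous or a trapped bubble change how long that takes. They've all sunk, so they're ready to embed.

Wick off the excess sucrose, let them sit in OCT for about 30 minutes, and clear any bubbles from inside the cups before freezing, as these cause tears during sectioning.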